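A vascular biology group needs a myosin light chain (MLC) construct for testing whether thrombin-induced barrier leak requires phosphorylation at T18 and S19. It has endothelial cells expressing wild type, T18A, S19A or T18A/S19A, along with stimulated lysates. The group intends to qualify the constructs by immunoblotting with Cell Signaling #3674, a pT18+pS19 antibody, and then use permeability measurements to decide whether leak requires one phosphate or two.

**1. Which blot pattern should qualify the constructs?**

Expect bands for wild type and S19A, and none for T18A or T18A/S19A. S19A remains phosphorylatable at T18, which is enough for #3674 to detect it on blots. Demanding a blank S19A lane could mean discarding a correct construct. The pattern rests on one antibody in porcine aortic endothelium, and weak T18 phosphorylation may hide the band.

**2. If S19A gives a band and supports leak, does that implicate di-phosphorylation?**

It does not. Resolve the lysates on Phos-tag gels beside matching wild type and a vector control, then probe for total MLC and with #3674. The mutant's signal should lie at the middle, mono-phosphorylated position. The antibody can appear strictly di-phospho-specific in native lysates and immunofluorescence, but that does not validate it for mutant blots. Test each construct in each assay.

**3. Which construct should serve as the loss-of-function test?**

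Choose T18A/S19A, after confirming that it lacks phospho-specific signal. Either single mutant can still support peripheral actin bundling and barrier disruption, so using one could make phosphorylation seem dispensable.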